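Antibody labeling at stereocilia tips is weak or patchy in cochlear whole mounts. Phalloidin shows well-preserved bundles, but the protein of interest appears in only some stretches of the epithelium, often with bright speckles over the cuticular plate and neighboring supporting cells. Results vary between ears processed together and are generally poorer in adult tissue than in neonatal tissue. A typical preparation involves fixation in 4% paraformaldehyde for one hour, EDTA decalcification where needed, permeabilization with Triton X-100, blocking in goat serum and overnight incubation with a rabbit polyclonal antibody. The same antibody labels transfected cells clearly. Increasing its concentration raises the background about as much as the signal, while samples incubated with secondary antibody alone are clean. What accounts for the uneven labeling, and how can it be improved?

The likeliest cause is uneven epitope access, from residual tectorial membrane and masking by fixation. The speckles suggest antibody aggregates or nonspecific binding.

Open the apex, flush fixative gently through the windows, and remove the tectorial membrane completely. Compare 15 to 20 minutes of fixation with one hour in paired ears, keeping EDTA brief. Permeabilize in 0.5% Triton for 30 minutes, spin the antibody at 15,000 g for ten minutes, and incubate at the original dilution with rocking.

Improvement with shorter fixation indicates masking. Otherwise, try citrate retrieval, which can compromise phalloidin staining, or an antibody against another epitope. Include neonatal tissue in each run, since adults may have less protein, and ideally a knockout, because labeling transfected cells doesn't establish specificity in tissue.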